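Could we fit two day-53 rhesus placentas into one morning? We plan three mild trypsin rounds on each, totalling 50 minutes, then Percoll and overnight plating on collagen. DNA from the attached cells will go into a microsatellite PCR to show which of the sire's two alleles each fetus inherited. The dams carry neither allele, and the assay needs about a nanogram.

Maternal contamination is the obvious worry, but the dams cannot contribute either allele that you are scoring.

More interesting is that you stop collecting while tissue remains. When cell types detach at different rates, a partial harvest is both small and skewed. Parasite surveys of deer hides suffer similarly, missing a worm whose nodules mostly stay on the carcass. In villi like yours, the plentiful, high-purity trophoblasts arrive in rounds 4–8, so your cultures will probably be sparse and mixed.

For that to mislead you, though, the cells left behind would have to give a different answer. Fetal cells carry the same inherited allele whichever round frees them, and a few hundred supply a nanogram of DNA. A purer culture would return the same genotype.

So book both placentas for one morning, stop after three rounds, and extract DNA the next day. Run your usual PCR controls and score the paternal allele as planned.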